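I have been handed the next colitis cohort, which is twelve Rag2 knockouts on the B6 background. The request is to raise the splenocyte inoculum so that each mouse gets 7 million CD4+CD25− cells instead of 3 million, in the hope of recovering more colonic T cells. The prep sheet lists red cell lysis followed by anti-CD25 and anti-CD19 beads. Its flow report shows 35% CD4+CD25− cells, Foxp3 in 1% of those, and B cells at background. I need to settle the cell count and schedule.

First I should check what accompanies the T cells into the mouse, since that determines whether a larger dose could backfire. With CD25-depleted whole spleen, reaching about 6 million conventional CD4 cells can restore regulation and prevent colitis. That requires residual CD25−Foxp3+ cells and B cells as well as the large pool.

I will have the large pool, and 1% Foxp3+ cells would be enough. But this prep includes CD19 beads, and the flow report confirms that the B cells are gone. The recipients cannot make their own. Converted Tregs therefore lack the support they need to accumulate, and I can expect disease, much as I would with a purified CD4 transfer of this size.

So I will do the increase as requested. Dividing 7 million by 0.35 gives 20 million viable cells per mouse, or 240 million for the cohort, plus some for syringe losses. I will run our routine purity stain on the day, record weights and clinical scores, apply the usual humane endpoints and collect colons at about four weeks.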